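Read hastily, a late voltage-dye signal over a mouse's right ventricle means slow conduction. Yet the thin wall probably lets through light from the septum beneath, adding a second rise that shifts the apparent activation time.

Similarly, selenite extracted from saline-washed algae looks intracellular, although some was stuck outside. Phosphate washes reduce it, probably by competing for binding sites. Both measurements appear to assign a compartment something that belongs to its surroundings.

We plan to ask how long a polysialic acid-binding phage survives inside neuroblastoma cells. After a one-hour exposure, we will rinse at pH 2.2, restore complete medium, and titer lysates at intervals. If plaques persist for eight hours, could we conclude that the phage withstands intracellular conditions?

Whole-cell recovery also merges adjacent pools, letting the outer one masquerade as the inner.

| Target | Intruder |
|---|---|
| Ventricular wall signal | Probably septal light |
| Internal selenium | Adsorbed selenite |
| Surviving internal phage | Surface phage |

Survival could be overestimated, because the plaques may come from phage that entered late or never entered.

As with the algae, the remedy lies in washing. Acid can leave this phage behind and injure the cells, while proteases destroy only part of its infectivity. End the exposure with three five-minute changes of medium containing 1 mg/mL polysialic acid at 37 °C, then five PBS washes. At every time point, subtract the titer of matched, unlysed cells, and interpret persistence only if that correction is small.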